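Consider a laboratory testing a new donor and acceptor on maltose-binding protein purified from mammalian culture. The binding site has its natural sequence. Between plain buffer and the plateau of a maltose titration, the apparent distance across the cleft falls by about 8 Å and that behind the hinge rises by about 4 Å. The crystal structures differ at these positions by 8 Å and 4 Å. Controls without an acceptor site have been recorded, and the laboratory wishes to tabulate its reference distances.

Assign the buffer measurements to the open structure and the plateau measurements to the closed structure. The existing constructs are suitable as they stand.

This assignment can fail for protein made in mammalian cells, because a wild-type pocket may retain a host ligand throughout purification. Such protein reads closed in buffer and ignores added maltose, and the remedy is to introduce W340A and use about 10 mM sugar. Here, however, both pairs respond, in opposite directions and by the full structural amounts. Protein that was already closed could not do this, so a mutation would gain nothing.

Proceed with the ordinary analysis. In each state, divide donor fluorescence with acceptor by donor fluorescence without it. Divide that ratio by the corresponding ratio for the control lacking an acceptor site, and subtract the result from one to obtain the efficiency E. Calculate the distance as r = R₀(1/E − 1)^(1/6), and list it beside the crystal β-carbon distance. Differences of a few ångströms are normal for small probes on short linkers.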